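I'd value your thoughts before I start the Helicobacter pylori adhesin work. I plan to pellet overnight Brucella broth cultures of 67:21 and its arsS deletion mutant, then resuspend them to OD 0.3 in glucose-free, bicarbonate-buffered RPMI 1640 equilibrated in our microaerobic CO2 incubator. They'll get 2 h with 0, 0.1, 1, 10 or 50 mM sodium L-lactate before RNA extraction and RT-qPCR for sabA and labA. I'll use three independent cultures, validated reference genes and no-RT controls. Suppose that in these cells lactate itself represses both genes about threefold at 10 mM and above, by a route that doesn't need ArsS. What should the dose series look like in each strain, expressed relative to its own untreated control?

The 50 mM dose catches my eye, because ArsS senses acid and sabA is acid-responsive, so a pH drop could mimic a lactate effect. But you're adding the sodium salt. With a pKa near 3.9, lactate is almost entirely ionised at this pH and has essentially no protons to donate. Standard RPMI also contains roughly 24 mM bicarbonate, equilibrated here with your incubator's CO2. Any shift from the salt or two hours of metabolism should be small, far short of the acidity that strongly activates ArsS, so it doesn't change my prediction.

I'd expect matching curves in 67:21 and the mutant. With each untreated control set to 1, both sabA and labA should fall to about 0.33 at 10 mM and stay there at 50 mM. That is a ΔΔCt of about +1.6 cycles with efficient primers. At 0.1 mM they will probably be near 1, and at 1 mM somewhere between 1 and 0.33, although your supposition doesn't fix where the decline begins.

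Deleting arsS may well change baseline expression, particularly by raising sabA, but dividing by each strain's own control removes that offset. The two strains should therefore overlap within replicate error, with the mutant keeping the full threefold repression, as expected for a lactate response that doesn't need ArsS.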